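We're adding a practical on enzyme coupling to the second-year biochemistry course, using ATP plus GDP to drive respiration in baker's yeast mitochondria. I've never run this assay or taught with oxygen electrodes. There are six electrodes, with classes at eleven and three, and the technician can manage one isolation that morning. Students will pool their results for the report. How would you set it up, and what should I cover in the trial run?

I'd have every group run the same short experiment with its own ADP reference, because the mitochondria will be four hours older at three. Giving each class different conditions would confound treatment with age.

Start with 0.6 M sorbitol, 20 mM HEPES, 10 mM potassium phosphate, 2 mM magnesium chloride, 0.5 mM EGTA and 0.1% fatty acid free BSA, pH 6.8, at 25 °C. Keep the phosphate, since it suppresses an ATP-induced leak in yeast mitochondria.

Add mitochondria at 0.3 mg/mL, 0.5 mM ATP and 5 mM succinate in that order, then 0.5 mM GDP once the slope is steady. Nucleoside diphosphate kinase makes ADP, which accelerates respiration. Run a second trace with 0.2 mM ADP replacing GDP, and a third with GDP but no ATP, whose baseline may drift. With 1 mL chambers, 25 mg covers both classes and repeats.

Run the trial on the real timetable:

1. Time the isolation. It can take four hours or more, so have lactate-grown cells and buffers ready beforehand.
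2. Calibrate all six electrodes with air-saturated buffer and dithionite. Rinse thoroughly, and practise excluding bubbles and changing membranes.
3. Check coupling. ADP should stimulate respiration roughly 1.5-fold or better. If succinate is sluggish, try 1 mM NADH, which yeast mitochondria oxidize directly.
4. Run GDP straight after isolation, again 15 to 30 minutes later, and then until two responses agree. A fresh prep can give one large response before settling at a smaller one for hours. If yours does, have the technician run these traces before class, so students pool only settled responses.
5. Run the full exercise at eleven and three, keeping the mitochondria concentrated on ice in separate tubes. Check that the settled GDP response is clearly visible, since a good ADP response doesn't guarantee it.
6. Confirm that oligomycin blocks the GDP response. Keep this as a final demonstration, because it sticks to chambers.
7. Have a novice follow your handout, allowing fifteen minutes per trace.

Pool the GDP-induced increase as a fraction of the ADP-induced increase, recording time and electrode, and compare sessions before combining them. If the GDP response is too small or fades by three, hexokinase plus glucose demonstrates the same principle, provided ADP still works. Save your trial traces for any group whose electrode fails.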